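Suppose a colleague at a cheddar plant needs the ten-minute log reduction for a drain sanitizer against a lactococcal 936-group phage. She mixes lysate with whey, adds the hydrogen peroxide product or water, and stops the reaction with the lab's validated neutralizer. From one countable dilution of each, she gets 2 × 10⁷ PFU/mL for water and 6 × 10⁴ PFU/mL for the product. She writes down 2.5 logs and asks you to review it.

Her calculation is right. A single count can mislead when these phages are treated with a polymeric biguanide (PHMB) sanitizer, where titers can rise and fall between contact times and dilutions. The same trouble is known for a nitric-phosphoric acid product. Her product is hydrogen peroxide, which gives consistent titers in this kind of suspension test, so the usual formula applies:

Log reduction = log₁₀(control titer ÷ treated titer) = log₁₀(2 × 10⁷ ÷ (6 × 10⁴)) ≈ 2.5.

Approve the result as a 2.5-log reduction at ten minutes.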